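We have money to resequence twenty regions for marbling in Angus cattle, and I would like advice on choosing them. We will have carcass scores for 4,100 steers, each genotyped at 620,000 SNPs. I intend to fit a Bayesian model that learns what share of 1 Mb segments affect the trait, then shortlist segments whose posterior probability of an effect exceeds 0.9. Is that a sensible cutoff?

Those probabilities come from counting how often the sampler includes each segment, and every inclusion depends on the overall share, P. At your ratio of about 150 SNPs per record, a common-variance model admits almost every segment in simulated cattle where a tenth are causal. Your cutoff could therefore pass many empty regions. Segment-specific variances merely leave P near its initial value.

Before shortlisting, simulate a few marbling-like traits with known P on your steers' genotypes. Fit the common-variance model from starts of 0.04 and 0.4, using both the complete panel and about 50,000 evenly spaced SNPs. Within an included segment of m SNPs, use inclusion probabilities of 2/m and 10/m respectively, capped at one.

Should only the smaller panel recover P, my first choice would be to estimate it there and fix it in the dense analysis. I would abandon that choice if, on the simulated traits, it shortlisted clearly fewer causal segments than a run given the true P. Should both panels miss, favour regions that rank highly across several assumed values.

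Hold the sequencing order until these simulations are finished.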